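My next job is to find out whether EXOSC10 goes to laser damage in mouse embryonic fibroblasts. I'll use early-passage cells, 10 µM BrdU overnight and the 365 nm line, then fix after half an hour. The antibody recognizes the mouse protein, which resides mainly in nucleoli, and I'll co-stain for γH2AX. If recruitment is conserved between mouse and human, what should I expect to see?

The starting distribution is very lopsided, and I'm hoping to spot a minority of molecules moving. With most of a protein held in one place, that place swamps the image, and the share available to go elsewhere is probably small. So I suspect I'd see brilliant nucleoli, good γH2AX lines and little EXOSC10 along them, even with recruitment fully conserved. I could end up reporting a species difference that doesn't exist.

Human EXOSC10 is itself hard to see at stripes in HeLa until it is let out of the nucleoli. The treatment there is 40 nM actinomycin D, starting an hour before the laser, to inhibit RNA polymerase I preferentially. Doses that also shut down polymerase II impair recruitment.

I can't assume that fibroblasts share that window. I'll test a short series around 40 nM and take the lowest concentration that shifts EXOSC10 into the nucleoplasm, where ethynyl uridine labelling should persist. Then I'll irradiate treated and untreated dishes, keeping an unirradiated, treated dish for background γH2AX, before judging whether the mouse protein is recruited.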